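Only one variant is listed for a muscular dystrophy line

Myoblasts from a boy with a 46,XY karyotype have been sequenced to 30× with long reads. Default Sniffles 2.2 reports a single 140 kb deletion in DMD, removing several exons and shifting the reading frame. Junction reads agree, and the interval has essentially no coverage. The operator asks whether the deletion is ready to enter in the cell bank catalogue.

DMD lies on the X chromosome, and this donor has only one. A lone call needs further work when a second allele could carry a larger deletion rejected by the caller's depth filter. That risk comes from heterozygous losses leaving about half the normal depth, close to the cutoff of about 0.66. Here there is no second allele, and depth falls to essentially zero. No rerun with relaxed deletion settings is needed. Take the breakpoints from the junction reads, list the missing exons, and catalogue the deletion as hemizygous.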